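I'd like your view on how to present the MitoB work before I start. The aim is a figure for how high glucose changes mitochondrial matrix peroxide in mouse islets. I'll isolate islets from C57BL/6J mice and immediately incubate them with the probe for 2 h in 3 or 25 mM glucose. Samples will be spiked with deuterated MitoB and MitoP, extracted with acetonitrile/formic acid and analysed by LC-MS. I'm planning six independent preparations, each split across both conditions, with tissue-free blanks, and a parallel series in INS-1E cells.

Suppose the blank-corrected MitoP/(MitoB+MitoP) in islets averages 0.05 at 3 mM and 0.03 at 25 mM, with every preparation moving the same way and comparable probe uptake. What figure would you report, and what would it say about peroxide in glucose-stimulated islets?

Going from 0.05 to 0.03 is a 40% fall in the fraction of probe oxidised. So little probe is consumed that saturation is irrelevant, and MitoP/MitoB gives almost the same answer, about 41%. The ratio and comparable uptake also make a simple loading difference unlikely.

I did consider the strain, because C57BL/6J mice lack functional nicotinamide nucleotide transhydrogenase, which links the proton gradient to matrix NADPH and hence to peroxide removal. However, both halves of each preparation share that defect, so it cannot create a false difference between them. Glucose can still supply NADPH through other routes, including isocitrate dehydrogenase, and can alter peroxide production itself. The size of the response could differ in mice with the enzyme, which is a reason to name the substrain. Agreement in INS-1E cells would support a broader conclusion.

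The other consideration is that MitoB reacts with the peroxide anion, so it is oxidised faster at higher pH. Glucose tends to alkalinise the beta-cell matrix, and a rise of 0.1 unit would speed the reaction by roughly a quarter. That works against your observed fall. To explain it away, the matrix would instead have to acidify by about 0.2 unit, which is unlikely. It does mean that the fall in peroxide itself could be somewhat larger than the probe indicates.

I would report that MitoB oxidation over two hours was about 40% lower at 25 mM than at 3 mM glucose in freshly isolated C57BL/6J islets. Show the six pairs, give the mean paired ratio of about 0.6 with its confidence interval, and present INS-1E separately. This supports lower time-averaged matrix peroxide in glucose-stimulated islets, with 40% a reasonable and probably conservative estimate. It reflects the balance of production and removal, so it does not identify which changed.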